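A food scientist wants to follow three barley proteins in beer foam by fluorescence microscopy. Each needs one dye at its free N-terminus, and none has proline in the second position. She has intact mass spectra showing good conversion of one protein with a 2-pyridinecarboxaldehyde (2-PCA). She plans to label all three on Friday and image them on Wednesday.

**1. What should she do before treating all three alike?**

She should test several reagents on aliquots of every protein, including different 2-PCAs, a triazolecarbaldehyde and an oxazoline. Each pairing has its own conversion, selectivity and durability, so her first success says little about the other two.

**2. Would one dye per molecule prove correct placement?**

It would not, because 2-PCAs sometimes leave durable adducts outside both the N-terminus and lysines. Evidence on their frequency is thin. She should compare masses before and after dialyzing for 24 hours at 4 °C. If extra dyes remain, even the one-dye fraction needs digestion and tandem mass spectrometry, unless she switches reagent.

**3. How does she pick the best conjugate for Wednesday?**

Two refrigerated days can remove anywhere from none to over half of a label. She should rehearse the wait under dialysis, which prevents reattachment, and compute loss = 1 − (current labeled fraction / initial labeled fraction). For each protein, the winner leaves the most molecules with one properly placed dye on imaging day.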